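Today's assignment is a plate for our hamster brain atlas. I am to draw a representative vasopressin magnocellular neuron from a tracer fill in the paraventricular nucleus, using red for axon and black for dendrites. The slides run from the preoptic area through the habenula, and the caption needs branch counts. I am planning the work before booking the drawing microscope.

Most people would find the pituitary-bound axon, ink it red and make the rest black. That could hide central projections, because these cells can have several axon-like processes, at least on sparse evidence from rats. To check my hamster cell, I'll stay in pencil until I have followed everything leaving the soma and proximal dendrites to its end. Whole courses will decide the colors. My caption will count independent axon-like processes, collaterals and doubtful beaded sprigs separately. I'll also hunt past myelinated bundles where staining disappears, dashing in any inferred continuation.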